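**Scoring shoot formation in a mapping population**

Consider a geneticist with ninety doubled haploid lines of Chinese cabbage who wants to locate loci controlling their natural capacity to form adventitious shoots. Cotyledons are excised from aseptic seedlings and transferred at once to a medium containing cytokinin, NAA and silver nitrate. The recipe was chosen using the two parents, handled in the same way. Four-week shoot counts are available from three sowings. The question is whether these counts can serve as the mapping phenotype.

A regeneration assay should reproduce the conditions about which conclusions will be drawn. This requirement is broken when counts from untreated cotyledons are used to predict performance after Agrobacterium inoculation, which can remove one to two thirds of the shoots and increase the need for auxin. Transformation work therefore benefits from adjusting NAA on infected explants and supplying 50 µM tenoxicam during germination.

Here the tissue remains aseptic from sowing to scoring, and the trait of interest is its natural capacity to regenerate. The counts are a valid phenotype, and neither adjustment is called for.

The analysis follows the standard course. For each line and sowing, divide the number of shoots by the number of explants. Inspect the distribution, and apply a square root transformation if the variance rises with the mean. Estimate line means with sowing as a block, then scan for loci using a significance threshold obtained by permutation. Report the medium alongside the map, since the ranking of genotypes can depend on the recipe.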